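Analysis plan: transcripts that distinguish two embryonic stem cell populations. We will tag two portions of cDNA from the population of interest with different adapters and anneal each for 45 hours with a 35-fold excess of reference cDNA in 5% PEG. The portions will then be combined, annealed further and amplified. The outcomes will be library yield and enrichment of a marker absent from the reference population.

Both outcomes will be measured on libraries whose second hybridization contains 15% PEG. Left at 5%, embryonic stem cell subtractions give no amplifiable library after a first step exceeding about 18 hours, so there would be nothing to analyse. Raising PEG permits amplification after 45 hours and improves enrichment of a transcript absent from the reference more than tenfold. At pooling, we will therefore add one volume of 55% PEG to four volumes of sample, omit any further denaturation, and anneal for 24 hours before PCR.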